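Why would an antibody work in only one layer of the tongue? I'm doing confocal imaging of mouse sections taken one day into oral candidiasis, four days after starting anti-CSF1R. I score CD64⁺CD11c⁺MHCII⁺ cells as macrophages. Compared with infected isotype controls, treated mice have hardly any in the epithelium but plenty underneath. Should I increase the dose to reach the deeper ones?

Restain before changing the dose, because you are probably scoring different cell types under one name. The tongue's intraepithelial Langerin⁺ cells are bright for CD64 but express Zbtb46, marking them as dendritic cells. They are the population that a short course removes. The Langerin⁻ macrophage-like population normally stays close to control size. Both your marker definition and your expectation of clearance come from tissues that behave differently.

Add Langerin and count positive and negative cells separately, ideally scoring Langerin⁺ cells per area in epithelial sheets too. Their disappearance is your evidence of successful dosing. Keep those infected controls, as infection alone thins this population.

For the deeper cells, stain Ly6C and CCR2, since fresh monocytes could be replacing lost residents. Treated and untreated uninfected tongues will help settle that. You can cross-check by flow, using a trypsin-containing digest, beads and Langerin/CD11b subsets of live CD45⁺CD11c⁺MHCII⁺ cells.

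This pattern has not been widely replicated, so allow for some macrophage loss, and draw no conclusions about cells lacking CD11c or MHCII.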